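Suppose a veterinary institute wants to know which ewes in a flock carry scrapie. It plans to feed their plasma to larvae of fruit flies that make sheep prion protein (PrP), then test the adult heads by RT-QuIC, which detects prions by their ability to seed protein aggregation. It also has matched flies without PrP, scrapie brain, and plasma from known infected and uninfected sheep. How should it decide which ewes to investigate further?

A fly can be harmed by an infected animal's blood and still test negative for seeding. In flies making white-tailed deer PrP, blood from deer with chronic wasting disease hastens climbing decline and death, yet the heads stay RT-QuIC negative. Scrapie plasma likewise harms sheep-PrP flies without reliably turning a different seeding assay positive. If RT-QuIC shares that blind spot in sheep, this institute would clear infected ewes.

So begin with coded plasma from the known sheep, plus buffer and infected brain, in both fly lines. Tap the flies down at successive ages and, after a fixed time, score (N + top − bottom)/(2N). Here N counts all flies, and top and bottom count those in marked zones. Record deaths, and test heads at 40 days.

Troubleshoot if controls fail or infected plasma does nothing. If it seeds, try more donors before trusting RT-QuIC. If it harms only PrP flies without seeding, screen by climbing and survival against uninfected plasma. Error rates aren't established, so confirm each flagged ewe by tissue immunohistochemistry, whatever the fly heads show.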